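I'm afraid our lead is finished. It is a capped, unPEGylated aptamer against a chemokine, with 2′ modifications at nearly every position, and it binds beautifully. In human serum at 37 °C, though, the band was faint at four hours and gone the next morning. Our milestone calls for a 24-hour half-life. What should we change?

Most people would add more modifications, but check the serum first. Human sera can give half-lives over tenfold apart, and even an approved aptamer's oligonucleotide can miss your milestone.

Run your lead beside unPEGylated pegaptanib, under identical conditions, in at least three separate sera without heat inactivation, including your current one. Sample at zero and from five minutes to 24 hours. Fit exp(−kt) and compare half-lives, 0.693/k, within each serum. Keep the lead if it matches or beats pegaptanib in the harshest and lasts long enough in ordinary sera. This rule is provisional, so repeat near ties.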